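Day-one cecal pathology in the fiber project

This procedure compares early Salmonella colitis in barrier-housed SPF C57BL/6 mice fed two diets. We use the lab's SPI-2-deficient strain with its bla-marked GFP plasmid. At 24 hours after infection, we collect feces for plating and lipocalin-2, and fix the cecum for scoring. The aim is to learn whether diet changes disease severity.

1. Check that the strain grows on ampicillin, because it will meet residual drug.
2. Gavage both diet groups with 20 mg ampicillin. Do not substitute streptomycin, which spares different commensals and can leave heavily colonized mice almost uninflamed at this endpoint, even with functional SPI-1.
3. Give 5 × 10^7 CFU orally 24 hours later, while the flora is depleted.
4. Require lipocalin-2 well above 200 ng/g and cecal pathology in controls, because counts alone cannot establish colitis.
5. Pilot each new colony, since the benefit depends on its microbiota and has not been widely tested.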